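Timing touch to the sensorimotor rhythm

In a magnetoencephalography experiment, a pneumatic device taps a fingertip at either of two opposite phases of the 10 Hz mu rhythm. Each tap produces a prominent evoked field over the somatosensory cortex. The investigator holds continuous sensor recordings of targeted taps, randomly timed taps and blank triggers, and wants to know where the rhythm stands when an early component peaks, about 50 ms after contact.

A band-passed sensor signal is the vector sum of ongoing and evoked activity. Where the two align, phase hardly moves. Where they oppose, amplitude falls until the evoked part dominates and phase swings round. Because a zero-phase filter draws on future samples, later fields can bring this swing forward. Two correctly targeted conditions may thus be opposite at contact yet appear almost aligned at the early component.

The remedy is the endpoint-corrected Hilbert transform. Cut a raw segment ending at the moment of interest and take its Fourier transform. Remove negative frequencies, double positive ones, and multiply by the complex response of a causal filter passing 0.75 to 1.25 times the mu frequency. After inversion, the final sample's angle is the phase. Assess targeting at contact only.

This estimate lags, so it cannot exclude true resetting. The evidence also comes from auditory EEG, so test the effect locally by adding the mean random-tap field to blank trials and running both analyses. Convergence in those sums needs no reset.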